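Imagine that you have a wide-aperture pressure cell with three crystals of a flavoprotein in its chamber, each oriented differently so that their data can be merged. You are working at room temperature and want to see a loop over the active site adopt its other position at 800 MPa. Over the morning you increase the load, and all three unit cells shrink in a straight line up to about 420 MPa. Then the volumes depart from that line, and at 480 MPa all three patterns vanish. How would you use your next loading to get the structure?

You should stop well short of 480 MPa and let the crystals sit overnight. Most people would put their waiting time at the transition or at the final pressure, but by then the order may already be gone. The working explanation is that a lattice changes conformation cooperatively and slowly. Hurry it, and you get a patchwork of conformers that no longer diffracts. Having three crystals offers no protection, because all three share one pressure history.

Begin by establishing that your crystals tolerate the pressure medium. Next, locate the failure point with material you can spare, recording resolution and volume as you go. Your morning has already done that. A solution experiment would be a poor guide, since crystal contacts alter the balance between states.

Now load fresh crystals and go to roughly two-thirds of that pressure, here 320 MPa, where shrinkage is still linear. Stay there for twelve to sixteen hours, and write that night into your beamtime request. If the spots grow faint, resist unloading, because diffraction can improve again beyond the transition.

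When you return, see whether the pressure has drifted, and then head for 800 MPa. Fifty megapascals every five to ten minutes is a fair guess at a pace, although it is unproven. Once the pressure and unit cells are constant, collect. Should the patterns disappear again, reload and either wait longer or wait at another pressure.

To see whether you crossed, graph each crystal's volume against pressure and find the kink. The cell may even have grown. Judge the loop against an ambient structure from the same medium, because additives such as concentrated PEG can order loops too.

Remember that this practice rests on very little evidence, and the best pressure and duration remain open questions. You do not need it for crystals that compress smoothly, and you should not expect it to rescue an unfolded protein or a conformer that the packing cannot accommodate.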